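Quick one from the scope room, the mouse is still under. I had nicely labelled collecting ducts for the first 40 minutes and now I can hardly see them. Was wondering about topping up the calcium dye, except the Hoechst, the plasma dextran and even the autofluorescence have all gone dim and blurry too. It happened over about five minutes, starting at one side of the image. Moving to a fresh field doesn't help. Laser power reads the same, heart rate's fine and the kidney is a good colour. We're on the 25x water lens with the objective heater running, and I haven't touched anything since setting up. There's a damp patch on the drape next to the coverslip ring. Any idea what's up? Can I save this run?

You've almost certainly lost the immersion water, and the damp patch suggests it leaked from the ring. The run should be fine, so don't add dye.

1. Pause scanning, note your position and raise the objective.
2. Dry the ring's edge and seal the gap with vacuum grease.
3. Refill with warm water and lower the lens, checking for bubbles. If it still leaks, use clear, bubble-free ultrasound gel.
4. Refocus at your original power and gain. All channels should return together.

If it stays blurry, clean the lens tip and check for air under the coverslip, refilling there with warm saline.

Keep the first 40 minutes, discard the faded stretch and take a new baseline. The heater speeds evaporation, so top up every 15 to 20 minutes.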